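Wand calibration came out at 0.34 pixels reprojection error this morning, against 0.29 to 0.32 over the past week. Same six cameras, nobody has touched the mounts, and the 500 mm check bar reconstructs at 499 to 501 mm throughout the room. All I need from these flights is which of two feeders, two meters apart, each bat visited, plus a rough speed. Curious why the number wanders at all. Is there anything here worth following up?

There is nothing here that needs following up. A reprojection error of 0.34 pixels is a good calibration, and a few hundredths above last week's values is ordinary variation. The check bar is the more useful test because it measures accuracy in real space, and yours is within a millimeter throughout the room. That is far better than you need for feeders two meters apart or for a rough speed.

The number wanders because each calibration is fitted to a fresh set of imperfect measurements.

1. You never wave the wand the same way twice. A sweep with more points near the image edges, where the lens model fits least well, tends to score a little worse.
2. The marker centers are located slightly differently each time, depending on motion blur, distance and partial occlusion.
3. Small changes in lighting and camera temperature shift the images by fractions of a pixel, even on untouched mounts.

Use this morning's calibration and fly the bats. Your speed estimates will depend much more on the tracked point moving about with each wingbeat than on the calibration, so smooth the positions over a wingbeat or two before calculating speed.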